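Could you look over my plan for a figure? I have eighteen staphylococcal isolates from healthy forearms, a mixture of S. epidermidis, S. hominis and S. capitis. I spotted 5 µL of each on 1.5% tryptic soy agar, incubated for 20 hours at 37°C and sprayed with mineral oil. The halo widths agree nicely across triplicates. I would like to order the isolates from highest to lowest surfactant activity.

Your figure needs a second axis. These species can make different phenol-soluble modulins, and the less soluble ones appear to stay near the colony. A modest halo could thus belong to your most active colony, and tight triplicates would simply repeat that bias.

1. Regrow all eighteen on paired plates under your original conditions, from three independent cultures.
2. Spray one set, photograph immediately and measure from colony edge to halo edge.
3. Suspend each unsprayed colony in 500 µL of sterile water with 10 seconds of vortexing.
4. Set 20 µL on flat Parafilm and photograph at one minute, including water and 1% SDS controls. This readout involves no migration across agar.
5. From the diameters, calculate (sample − water) / (SDS − water), and plot it against halo width.

If the orders agree, present one ranking. Otherwise, retest the discordant isolates and show extract activity and surface reach separately, without averaging. Evidence on how common disagreement is remains thin, so let your plot settle it for this collection.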